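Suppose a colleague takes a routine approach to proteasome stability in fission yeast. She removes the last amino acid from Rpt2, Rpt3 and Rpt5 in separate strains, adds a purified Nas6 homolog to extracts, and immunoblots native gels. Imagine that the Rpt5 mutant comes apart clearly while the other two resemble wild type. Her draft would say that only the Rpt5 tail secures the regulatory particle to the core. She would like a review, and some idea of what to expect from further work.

The Rpt5 conclusion would stand, and she can keep that allele. The word "only" would not stand, because the other mutants retain two of the three residues in their terminal HbYX motifs.

In budding yeast, Rpt2 lacking one residue can resist Nas6 like wild type, yet deleting its whole motif reveals dissociation. The shortened tail may still hold on through its tyrosine, or its defect may just be too small to detect. A similar miss is a risk in fission yeast, but she cannot predict which tail, if either, is affected. She should be ready for a modest response, since the one uncovered in budding yeast is weaker than those of the other tails.

First, she should delete all three residues from each apparently unimportant tail.

Second, she should confirm that the new strains are viable and contain enough 26S to assay. Budding yeast tolerates these deletions well enough, but her species may not, so a milder or conditional allele should be kept in reserve.

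Third, she should prepare extracts, starting from the budding yeast buffer of 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP. For each tail, she should compare both deletions, wild type and her sensitive Rpt5 mutant at 0, 1 and 10 μM chaperone.

Fourth, she should try ATPγS added before the chaperone as a protection control and Rpn14 as a negative control protein, checking that both behave that way in her extracts. Hsm3 is a poor choice because it dissociates even wild-type budding yeast proteasomes.

Fifth, she should immunoblot 4% native gels and compare each strain with its untreated lane. Peptidase staining alone can understate assembly.

If only the full deletion responds, she should adopt it and report that the tail contributes. If both respond, she can use either at the effective dose. If neither responds while Rpt5 does, she should measure affinity or gating before calling that motif dispensable.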